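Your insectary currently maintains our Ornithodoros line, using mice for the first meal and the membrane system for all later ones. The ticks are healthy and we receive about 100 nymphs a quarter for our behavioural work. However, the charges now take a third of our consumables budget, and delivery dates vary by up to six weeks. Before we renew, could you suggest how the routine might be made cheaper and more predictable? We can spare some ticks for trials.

I would trial an artificial first meal, and supply you from a reserve of unfed nymphs. Mouse housing and procedure time are probably the largest avoidable charges, which we should confirm with an itemised breakdown. The reserve should fix delivery dates whatever the trial shows, because nymphs keep for months at about 20 to 22 °C and 75 to 85% humidity.

Success depends on the species. O. moubata first feeds as a nymph and takes membranes readily, and fast-feeding larvae such as O. turicata are good candidates. O. tholozani larvae seem too small for membranes, but can engorge when immersed in blood. If your larvae stay attached for days, I would keep the mice.

For the trial, we would split three cohorts between mouse and membrane, with 30 to 50 ticks per group. We would use very thinly stretched Parafilm, our usual blood at 37 °C, and a small, dark chamber for one to two hours. If few probe, we would add host hair or wait another week for hunger. Probing without filling calls for a thinner membrane.

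For O. tholozani, or larvae that still refuse, we would add an immersion group 14 to 32 days after hatching. We would leave five per 1.5 mL tube in 100 µL of fresh, Borrelia-free heparinised cattle blood overnight at 35 °C, then rinse three times in phosphate-buffered saline, dry and house them singly. This is unproven in other species, so we would start with a few tubes. Persistent refusers can still have a mouse.

We would compare engorgement, moulting, survival and, above all, cost per usable nymph, since slightly poorer feeding may still be cheaper. Please also run all groups blind through your behavioural assay, matched for instar and time since feeding, in case early host contact affects their responses. Part of the line should stay on the present routine until the trial ticks have produced viable offspring.

If mice prove necessary, or labour turns out to be the main cost, the best saving is fewer, larger feeds on prebooked dates. You could also take freshly fed ticks and let them moult in your own incubator to reduce holding charges.

I suggest renewing for six months with fixed delivery weeks and a price review, while we build a reserve of 100 to 150 nymphs. Let's also agree a fasting window, so that stored batches reach you comparably hungry.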